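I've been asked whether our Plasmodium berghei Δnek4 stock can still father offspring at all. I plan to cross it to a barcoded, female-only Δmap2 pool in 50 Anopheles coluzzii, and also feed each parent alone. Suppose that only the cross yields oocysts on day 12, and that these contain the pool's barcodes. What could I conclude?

The females come from a deletion intended to disable one function, and such deletions can damage others that use the same machinery. Here the concern is real. The Δmap2 barcode, steady at 50% in blood, becomes scarcer and erratic in mosquito stages, perhaps because sporozoites develop poorly. For ranking mutants, I'd choose Δhap2 and track that share.

But my question takes a yes or no. Poor development after fertilization could reduce the offspring, and could never create them. If neither parent makes oocysts alone and together they do, the stock supplies fertile males, whatever the barcode proportions. I'll run the cross with Δmap2 as planned and accept that conclusion.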